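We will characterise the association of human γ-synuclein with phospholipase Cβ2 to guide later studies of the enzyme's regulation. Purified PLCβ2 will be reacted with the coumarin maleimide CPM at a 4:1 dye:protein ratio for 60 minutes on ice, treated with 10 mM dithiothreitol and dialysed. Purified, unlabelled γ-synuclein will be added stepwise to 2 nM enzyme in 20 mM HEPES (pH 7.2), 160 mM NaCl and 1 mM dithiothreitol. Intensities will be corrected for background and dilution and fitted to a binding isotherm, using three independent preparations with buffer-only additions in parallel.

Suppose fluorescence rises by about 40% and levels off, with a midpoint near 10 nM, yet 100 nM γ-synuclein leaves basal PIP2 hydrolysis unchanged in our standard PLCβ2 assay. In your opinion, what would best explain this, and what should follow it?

I start with what an environment-sensitive dye assumes: a folded protein carries the label, and its partner has little affinity for the dye itself. PLCβ2 fits, but γ-synuclein is disordered and amphipathic, so could it simply be binding coumarin? That would require roughly 10 nM affinity for a small dye from a protein with no preformed pocket. I would expect such contacts to be micromolar or weaker, at least a hundredfold short. Quenching and dialysis also leave little free dye, and the buffer additions account for drift.

Does unchanged hydrolysis contradict binding? With 2 nM enzyme, the midpoint implies a dissociation constant near 9 nM, so 100 nM synuclein should give about 90% occupancy if that affinity holds in the assay. An appreciable effect on basal catalysis should therefore show. But PLCβ2 has extensive regulatory surfaces that can be occupied without disturbing its active site.

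My reading is that γ-synuclein binds tightly at a site that leaves basal catalysis alone. I would next measure activation by Gαq, Gβγ and Rac with and without synuclein, then test binding competition with any affected activator. Competition by unlabelled PLCβ2 would conveniently give the unmodified enzyme's affinity too.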